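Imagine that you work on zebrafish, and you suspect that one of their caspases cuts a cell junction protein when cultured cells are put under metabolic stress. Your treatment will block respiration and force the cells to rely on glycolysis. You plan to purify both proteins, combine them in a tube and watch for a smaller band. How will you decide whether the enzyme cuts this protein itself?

The amount of cleavage you see on a gel depends on the buffer as well as on the two proteins. Caspase-8, for example, cuts gasdermin E only weakly in standard buffer, yet markedly better at pH 6.5. Your usual controls would never warn you of that, because they all sit in the same buffer. Now, your fish proteins may have no liking for acid. But cells forced into glycolysis can acidify, and when they do, pH is the first thing to vary for a pair that cuts poorly.

Here is how. Make up 25 mM MES and 25 mM HEPES with 100 mM NaCl, 0.1% CHAPS, 10% sucrose and 10 mM fresh DTT. Divide it in three and set the portions to pH 7.4, 7.0 and 6.5 at your reaction temperature, conventionally 37 °C. That division is the part I most want you to remember.

In each portion, start with 2 µM substrate, with and without 100 nM enzyme, and remove samples at 0, 30 and 120 minutes. At pH 6.5, add one tube with a caspase inhibitor and one with a cleavage-site mutant. The fragment should vanish from both. Then compare the fraction cut on a single gel. Is it low everywhere? Check that the enzyme is active, and try more of it for longer, before you propose an intermediary.

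Next, return to the cells. Measure their internal pH under stress, and deplete each suspected protease on its own. To ask whether they need acidity, try opposing it with 5 mM ammonium chloride, or add 20 mM lactic acid to a stimulus that does not acidify, checking that fish cells tolerate each additive alone. An effect of acidity should appear with hydrochloric acid too, but not with sodium lactate. Remember that cell pH also changes upstream signaling, so only the tube isolates the cut.

So hold back the words "weak" and "indirect" until you have seen the pH 6.5 lanes, and give the pH when you state your answer.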